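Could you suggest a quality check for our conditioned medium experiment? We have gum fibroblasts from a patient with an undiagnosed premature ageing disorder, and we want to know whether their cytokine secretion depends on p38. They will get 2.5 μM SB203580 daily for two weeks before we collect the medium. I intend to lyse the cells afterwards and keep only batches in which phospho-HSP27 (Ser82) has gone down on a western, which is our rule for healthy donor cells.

Base acceptance on total MK2 until you know that your rule suits this strain. HSP27 Ser82 is a target of several kinases, and in Rothmund–Thomson fibroblasts it can stay fully phosphorylated under a p38 block that lowers it in healthy cells. The evidence is narrow and may not extend to your patient, but if it does, you would throw away good batches.

Start with a pilot of young, proliferating cells on your real two-week schedule, with and without drug. Blot for total MK2, the kinase immediately downstream of p38, leaving the 45–50 kDa zone well resolved and free of loading controls. Include cells exposed to anisomycin (30 μM, 45 minutes) to show where the activated form runs.

Accept the treatment when a vehicle doublet becomes a lone lower band with drug. Troubleshoot the dosing if the upper band lingers, and withhold judgement if vehicle shows no doublet.

Then probe the same extracts for phosphorylated and total HSP27. If phosphorylation declines along with the MK2 shift, your usual rule is fine. Otherwise, keep your concentration and check batches by MK2.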